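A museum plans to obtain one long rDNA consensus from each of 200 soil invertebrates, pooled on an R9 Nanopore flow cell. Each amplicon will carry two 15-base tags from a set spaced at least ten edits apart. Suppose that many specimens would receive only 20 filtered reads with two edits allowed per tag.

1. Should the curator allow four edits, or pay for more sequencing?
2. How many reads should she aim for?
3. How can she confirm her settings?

Noisy reads can land in the wrong sample under loose matching, even with two well-separated tags, and a consensus does not reliably repair the damage.

The answer to the first question is therefore to sequence more. Four edits roughly triples the assigned reads, but for Peperomia plants in a broad pool it raises mean consensus error about tenfold, to around 2%. For invertebrates, that is a risk to check.

For the second question, 30 filtered reads is the minimum, and 100 or more is the target. She should repeatedly subsample a few deeply covered animals, compare each consensus with an independent reference, and raise the target if error is still falling.

For the third, she should sort one run at two, three and four edits, measure the share of reads going to unused tag pairs or wrong taxa, and compare equal-depth consensuses with the references. Three edits is acceptable if neither misassignment nor error rises. Meanwhile, she should require both tags, keep two edits and book the extra sequencing.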